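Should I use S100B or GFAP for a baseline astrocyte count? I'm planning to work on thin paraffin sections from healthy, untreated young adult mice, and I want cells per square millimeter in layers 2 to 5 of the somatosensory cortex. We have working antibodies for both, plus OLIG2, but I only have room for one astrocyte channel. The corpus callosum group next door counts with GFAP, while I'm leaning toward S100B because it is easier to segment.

Use S100B, with oligodendroglia excluded. Easy segmentation is a bonus, but the deciding consideration is which marker covers the cells in your region and condition.

Your neighbors have a good reason for their choice. In thin paraffin sections of young adult mouse brain, S100B can miss a third or more of GFAP-positive cells in the lateral corpus callosum, so GFAP is needed to detect those cells. Your fields are in healthy cortex, where protoplasmic astrocytes lack detectable GFAP and S100B outperforms it. Copying their panel would leave out much of the population you want to count.

Set your sampling positions before you look at the staining, and use the same cortical depths in every mouse. Include DAPI so that you count cell bodies with a nucleus. S100B labels oligodendrocytes too, and your OLIG2 antibody is a sensible first thing to try for identifying them. Then divide the number of S100B-positive, OLIG2-negative cells by the area sampled, and use that as your cortical baseline.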